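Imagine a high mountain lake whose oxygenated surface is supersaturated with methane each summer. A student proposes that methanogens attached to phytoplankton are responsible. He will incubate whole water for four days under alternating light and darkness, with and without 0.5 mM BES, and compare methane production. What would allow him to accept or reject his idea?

**1. Would a failure of BES to lower production exclude attached methanogens?**

No. Although BES inhibits methanogens, it boosts net production in approximately a third of incubations of this kind, through a mechanism yet to be identified. Equal rates could hide opposing effects, and a higher rate makes control minus BES unusable as their share.

**2. What should he add?**

Alongside triplicate methane time courses, he should collect the phytoplankton and their attached cells on filters, keeping the free-living fraction too. He should test both for mcrA and methanogen 16S rRNA genes and transcripts. Samples are needed at setup as well as on day four, because expression can disappear during incubation.

**3. Is that certain to settle the matter?**

No. Markers give no production rate, so they cannot show that methanogens explain the whole surplus. He must judge by agreement between measurements. If BES raises production, he should discard the subtraction. If it lowers production and the attached fraction expresses the markers, he should count his idea as supported. If methane forms without markers at either time, he should seek another source.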